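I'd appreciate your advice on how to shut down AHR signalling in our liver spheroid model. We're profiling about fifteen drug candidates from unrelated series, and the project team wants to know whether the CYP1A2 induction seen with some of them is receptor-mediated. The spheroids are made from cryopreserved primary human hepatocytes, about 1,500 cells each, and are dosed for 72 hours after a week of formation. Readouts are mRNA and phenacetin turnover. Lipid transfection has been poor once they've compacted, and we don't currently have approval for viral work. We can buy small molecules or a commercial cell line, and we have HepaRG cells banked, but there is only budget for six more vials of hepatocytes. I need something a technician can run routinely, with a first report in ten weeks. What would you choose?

I'd use GNF351 in your existing spheroids, then confirm the important results genetically. It needs no transfection and blocks a broader range of agonists than CH223191, whose ligand selectivity could give false reassurance across unrelated series. BAY 2416964 is a good, chemically distinct second antagonist.

Spend the first three weeks and one vial on a pilot. Test each antagonist at 0.1, 0.3, 1 and 3 µM against 50 µM omeprazole and a submaximal dose of a direct ligand such as beta-naphthoflavone. Pretreat for an hour or two, and renew both compounds daily for the 72 hours. Choose the lowest concentration that removes at least 80% of induction without lowering ATP. Include antagonist-only wells, matched DMSO and rifampicin induction of CYP3A4 as a specificity control.

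In weeks four to seven, test the candidates at three non-toxic concentrations, with and without antagonist. Use three vials, ideally from different donors, and keep two for repeats. One vial normally makes a couple of thousand spheroids, so pooling six to eight per RNA replicate is affordable. Make CYP1A2 and CYP1A1 mRNA the deciding readouts, because candidates or antagonists may inhibit phenacetin turnover directly. Wash before adding substrate, and check for inhibition by briefly exposing already induced spheroids.

Loss of induction with both antagonists is good evidence of AHR mediation. Persistent induction is inconclusive, since a potent agonist can outcompete them. For those compounds, try AHR siRNA during seeding, before compaction limits delivery. Pilot this with the first vial, using a non-targeting control, and verify that knockdown and loss of the omeprazole response last to day ten.

If knockdown fades, use siRNA in differentiated HepaRG monolayers, which are also the cheaper place to work out doses. A commercial AHR-knockout HepaRG line with its matched control would be better for long-term routine screening, but confirm availability and allow about a month for growth and differentiation. I wouldn't make the ten-week report depend on it.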